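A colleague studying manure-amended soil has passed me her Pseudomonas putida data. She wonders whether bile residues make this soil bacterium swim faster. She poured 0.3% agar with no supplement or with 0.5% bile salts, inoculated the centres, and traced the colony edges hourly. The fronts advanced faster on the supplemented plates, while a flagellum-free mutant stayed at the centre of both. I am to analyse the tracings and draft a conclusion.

A front's progress depends on both the cells and the material they cross. Her supplement may have changed that material, since bile salts can make soft agar softer. The mutant cannot settle this, as it might remain stationary even where swimmers meet less resistance.

My priority is therefore to remove the agar. I will grow cultures with and without bile, record them in their own broth, and compare the share of moving cells and their path length per second.

I will also gently wash mid-log cells from both cultures, put them straight into one batch of unsupplemented plates, and take early readings. A difference there cannot come from the plate recipe. Finding none would leave open a response that needs bile to be present.

How much her preparation softens agar is unknown. I can check by placing identical beads on uninoculated gels at assay temperature and comparing their depths after a fixed interval.

Meanwhile, my draft will say that colonies expanded faster and that we cannot yet attribute this to faster swimming.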